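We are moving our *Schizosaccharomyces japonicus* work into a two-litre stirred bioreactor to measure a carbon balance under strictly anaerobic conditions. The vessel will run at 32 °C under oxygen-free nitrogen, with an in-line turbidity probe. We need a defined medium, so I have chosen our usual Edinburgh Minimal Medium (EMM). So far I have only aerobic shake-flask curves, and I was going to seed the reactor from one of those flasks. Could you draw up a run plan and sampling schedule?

First establish that EMM supports sustained anaerobic growth in your vessel. This yeast substitutes hopanoids for sterols and can achieve roughly aerobic rates in EMM at 37 °C. Yet there is also a report of no growth, though without supporting data. The disagreement is unexplained and cannot simply be blamed on temperature, so your flask curves cannot set the schedule.

1. Grow aerobic overnights at 30 °C in EMM and in yeast extract with supplements (YES).
2. Passage each anaerobically in the same medium, purged of oxygen, until exponential growth ends. This dilutes sterols and unsaturated fatty acids made in air. Direct seeding could give a brief rise even where growth cannot last.
3. Transfer the EMM seed to a pilot reactor run at 32 °C without admitting air.
4. At the same temperature, run anaerobic YES as a positive control, and aerobic cultures in both media. Put *S. pombe* through the same anaerobic handling and gas supply. If it keeps growing, look for oxygen entry.
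5. Keep EMM if growth is sustained and the controls behave. If it fails while aerobic EMM and anaerobic YES succeed, use the tested defined alternative. This is yeast nitrogen base without amino acids, plus 111 mM glucose, 14.7 mM potassium hydrogen phthalate, 15.5 mM disodium hydrogen phosphate, 93.75 mg/l adenine and 75 mg/l each of uracil, histidine and leucine. Retain the supplements even for a prototroph. It needs neither ergosterol nor Tween 80. Repeat the seed cultures and pilot in it.
6. Calibrate the probe against optical density (OD) and cell counts from anaerobic samples, because anoxia alters cell dimensions.
7. Record the pilot's lag and plateau, and fit ln(OD) against time in exponential phase to find the slope μ. Doubling time is ln(2)/μ. Schedule each exponential-phase sample at lag + ln(target OD/starting OD)/μ.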